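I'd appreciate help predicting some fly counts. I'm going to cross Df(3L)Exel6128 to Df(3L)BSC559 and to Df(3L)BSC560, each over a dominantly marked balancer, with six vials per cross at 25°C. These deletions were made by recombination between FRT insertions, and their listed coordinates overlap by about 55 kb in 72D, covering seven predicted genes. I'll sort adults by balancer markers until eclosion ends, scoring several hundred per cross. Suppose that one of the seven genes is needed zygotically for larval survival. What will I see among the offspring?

Let's draw either cross. We get four equally frequent zygotes: Exel6128 over a balancer, the BSC deletion over a balancer, balancer over balancer, and deletion over deletion. Only the last lacks balancer markers, and only it has no copy of the seven genes.

Could a copy remain despite the listed coordinates? Recombination between mapped FRT insertions gives precisely defined ends, so we would need a misplaced insertion, a wrong stock or an unnoticed duplication. Small mapping errors would matter only for a gene at the very edge of the 55 kb overlap. These are unlikely, and the two BSC lines offer a partial cross-check, although they share the Exel6128 parent.

We might also wonder about maternal product from the heterozygous mothers. It could delay death, but we have stipulated that larvae need their own copy, so it won't deliver adults.

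We should therefore see essentially no unmarked adults in either cross, because the deletion-over-deletion animals die as larvae. With the same balancer in both parents, balancer homozygotes also die, leaving the two deletion-over-balancer classes in roughly equal numbers. Among 300 adults, we would expect zero unmarked flies, against about 100 if the overlap were dispensable, or about 75 if two different balancers survive together. This would place a vital function in the overlap without identifying the gene.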